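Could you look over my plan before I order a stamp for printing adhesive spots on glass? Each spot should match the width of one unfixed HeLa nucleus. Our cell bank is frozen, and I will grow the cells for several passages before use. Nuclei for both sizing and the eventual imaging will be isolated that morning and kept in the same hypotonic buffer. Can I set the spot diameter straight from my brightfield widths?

Widths like yours come from nuclei settled on glass, so they reflect the handling and buffer used after isolation. They would mislead if you sized fresh nuclei and then switched to nuclei stored at −80 °C in 70% glycerol, which are about a quarter narrower shortly after dilution. Your frozen material is whole cells that will regrow, and every nucleus will be freshly isolated into one buffer. Measure the width distribution as planned, allow your usual fabrication tolerance, and order the stamp from those numbers.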